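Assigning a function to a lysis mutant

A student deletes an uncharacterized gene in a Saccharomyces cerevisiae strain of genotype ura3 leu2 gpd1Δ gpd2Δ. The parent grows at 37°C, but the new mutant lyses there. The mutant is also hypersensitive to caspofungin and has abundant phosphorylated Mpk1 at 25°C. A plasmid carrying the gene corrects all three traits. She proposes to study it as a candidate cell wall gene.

Her proposal is sound. These traits can mislead when a mutant accumulates glycerol, because excess turgor stresses even a fortified wall. Ordinarily, one would therefore follow Zymolyase lysis, measure intracellular glycerol and ask whether blocking glycerol synthesis rescues the cells. This strain, however, already lacks both GPD1 and GPD2. Its phenotypes arise with glycerol synthesis blocked, so glycerol buildup cannot explain them. She should take a wall defect as her working hypothesis and go on to analyze wall composition and localize the protein, using the parent as her control.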